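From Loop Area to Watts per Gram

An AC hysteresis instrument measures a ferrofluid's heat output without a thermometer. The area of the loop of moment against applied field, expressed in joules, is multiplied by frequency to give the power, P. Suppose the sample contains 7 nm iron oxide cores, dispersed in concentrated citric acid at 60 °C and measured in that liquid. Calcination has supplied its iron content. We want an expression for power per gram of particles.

Find the mass that actually heats, using the frozen fluid's static magnetization curve. Acid etching creates dissolved iron and ultrasmall fragments, often half the total, which calcination counts but which dissipate almost nothing.

At high field, cores saturate while these species respond linearly. After diamagnetic subtraction, the moment is therefore m(B) = σM + kB, where M is core mass and σ is about 50 A·m²/kg for this size. Extrapolating to B = 0 isolates m₀ = σM. For equal sample volumes, it follows that P/M = Pσ/m₀, divided by 1000 for W/g. Calcination supplies the cross-check: 0.70M/(total iron mass) is the magnetic fraction.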